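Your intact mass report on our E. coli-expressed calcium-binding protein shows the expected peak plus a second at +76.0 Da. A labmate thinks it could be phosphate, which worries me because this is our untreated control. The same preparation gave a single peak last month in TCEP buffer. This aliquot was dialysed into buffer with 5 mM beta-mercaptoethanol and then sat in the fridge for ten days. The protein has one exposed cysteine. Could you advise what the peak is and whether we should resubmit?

The peak is almost certainly a beta-mercaptoethanol adduct on your exposed cysteine. That mixed disulfide adds 76.0 Da, whereas phosphate adds 80.0 Da, a difference readily resolved on a protein of ordinary size. Mercaptoethanol oxidises during storage, so ten days in the fridge fits well.

To remove it, add 5 to 10 mM neutralised TCEP or 10 mM fresh DTT for 30 to 60 minutes at room temperature, then desalt into your original buffer with 0.5 to 1 mM TCEP. Freeze aliquots for longer storage.

You need only resubmit if you want a clean control spectrum or proof for your labmate. In that case, send reduced and untreated portions together. The adduct will disappear on reduction, while phosphate would remain.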